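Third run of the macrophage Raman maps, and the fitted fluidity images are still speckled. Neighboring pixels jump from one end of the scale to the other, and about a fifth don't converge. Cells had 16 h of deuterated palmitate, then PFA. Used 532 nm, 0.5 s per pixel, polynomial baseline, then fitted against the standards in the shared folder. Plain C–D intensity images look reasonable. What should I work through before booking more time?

Most likely, each pixel has too little signal for the fit. Band area tolerates noise much better than band shape, which explains why your intensity images look fine. You can test this with the data you already have.

1. Average 50 to 100 bright pixels from similar droplets and fit that spectrum. A good fit points to noise, while a structured residual points to the baseline or standards. Also map the failed pixels, which should fall in dim regions if noise is responsible.

2. Remove cosmic rays, bin 2 × 2 or 3 × 3, and mask pixels whose C–D peak is below about ten times the noise. If that is insufficient, fit one average spectrum per droplet or cell.

3. Replace the polynomial with a straight baseline anchored on either side of the band, around 1950–2000 and 2260–2300 cm⁻¹. A flexible polynomial can remove a different part of the wings at every pixel.

4. Simplify the model to one ordered and one fluid standard, since similar references trade off wildly. Use non-negative linear least squares, which avoids convergence trouble, and report the fluid share of the total.

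5. Check that the shared standards used your grating, slit and calibration. A mismatch usually causes bias, but it can also pin results at the ends of the scale. Remeasure them if the averaged spectrum still fits badly. If they are palmitate-d31/oleic acid blends, which can miss the band shape of ordered droplets, test whether DPPC-d62/DOPC phospholipid mixtures fit that average better.

6. Fit averages of 1, 4, 9 and 16 pixels from a uniform region, and see when the scatter falls well below the difference you care about. That count times 0.5 s is a conservative estimate of the exposure you need.

Then book a short test with smaller maps at that exposure, probably 2 to 5 s, repeating one spot to check for damage. If mapping is too slow, 10 to 20 s point spectra will still let you compare conditions. Keep the temperature consistent, because PFA does not lock lipid packing in place.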